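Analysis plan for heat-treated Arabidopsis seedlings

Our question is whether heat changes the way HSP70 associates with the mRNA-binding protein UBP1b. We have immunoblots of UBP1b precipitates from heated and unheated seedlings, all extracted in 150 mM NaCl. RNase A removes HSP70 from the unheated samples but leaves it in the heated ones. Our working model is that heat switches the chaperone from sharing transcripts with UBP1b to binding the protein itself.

The model must first be separated from an alternative, in which heat packs the same RNA-linked proteins into particles that exclude the nuclease. Both would give our present blots, because compact particles can tolerate 100 µg/mL RNase A at ordinary salt.

Heated extracts will therefore be brought to 150, 450 or 600 mM NaCl and then incubated with or without that dose, followed by identical precipitation and washing. Unheated extracts need no such series, as their HSP70 is already released. Across four seedling batches, the endpoint will be HSP70/UBP1b with enzyme, expressed as a fraction of HSP70/UBP1b without enzyme at matching salt.

If this fraction declines at high salt while the enzyme-free control keeps HSP70, we will conclude that the association still depends on RNA. If it holds near one throughout, the model gains support, although direct binding remains unproven. Loss from the control will prompt a trial at intermediate salt.

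Shielding is thinly documented and may not apply to plants. We will assay undigested RNA in every condition to check that the enzyme worked.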